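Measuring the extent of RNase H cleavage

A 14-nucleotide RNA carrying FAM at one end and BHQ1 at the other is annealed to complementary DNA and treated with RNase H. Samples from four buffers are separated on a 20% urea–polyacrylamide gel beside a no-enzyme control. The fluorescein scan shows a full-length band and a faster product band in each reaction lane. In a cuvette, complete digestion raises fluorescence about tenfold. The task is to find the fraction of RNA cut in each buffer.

BHQ1 can lose most of its quenching during denaturing electrophoresis, so intact probe can appear more than half as bright as an equal amount of product. The tenfold cuvette ratio therefore cannot be applied to the bands. Doing so could make a half-cleaved sample read as roughly 15% cleaved. Using raw intensities causes a smaller error in the opposite direction.

Measure the brightness ratio in the gel itself:

1. Run equimolar intact and fully digested probe beside the samples, and scan before staining.
2. Locate the intact band from the no-enzyme control, and subtract background from every band.
3. Divide the digested standard's intensity by the intact standard's to obtain f.
4. Calculate each fraction cleaved as P/(P + f × S), where P and S are the product and intact intensities.

Across equally loaded lanes, P + f × S should be constant. Chemical modification of BHQ1 probably explains the lost quenching, but that is unproven, and evidence on the size of the loss is limited. Determine f for each probe and gel protocol.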